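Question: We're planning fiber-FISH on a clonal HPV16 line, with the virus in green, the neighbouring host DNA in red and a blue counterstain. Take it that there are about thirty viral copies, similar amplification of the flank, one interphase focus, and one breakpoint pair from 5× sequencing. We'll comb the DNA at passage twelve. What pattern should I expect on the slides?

Best answer: Your evidence establishes that one arrangement exists, but predicting the whole slide requires knowing that it's the only one. Several coarse tests can agree simply because none of them resolves the alternative.

You should see alternating green and red. You may also see unbroken green, from a virus-only head-to-tail array. Such arrays probably elude low coverage because they meet host DNA only twice, and in a nucleus they may be faint or overlap the main focus. Nobody can tell from your numbers whether you have one. But if you expect only stripes, you'll be tempted to dismiss green tracks as failed red hybridisation and put too many copies at the mapped site.

So don't take one focus, one breakpoint pair and matching amplification to mean one array. Search in the green channel and classify about a hundred positive fibers, with or without red, using the counterstain to follow each molecule. At the usual 2 kb/µm, each genome in a continuous track occupies about 4 µm. Judge array size from the highest counts, because many fibers will be broken.

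Save passage-twelve DNA for a Southern with a viral probe, too. A non-cutting enzyme tests for episomes. If there are none, a 7.9 kb band after a single cutter points to head-to-tail repeats. Multiply thirty by the fraction of signal in the predicted junction bands, and check that against your longest striped fibers before assigning copies to the site.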